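A marker earns its reputation among a limited range of cells, and may label quite different ones elsewhere. Smooth muscle actin reveals activated fibroblasts in damaged mammalian hearts. In cut zebrafish hearts treated with an inhibitor that blocks regeneration, the additional actin-positive cells lack a fibroblast reporter, so counting them credits the wrong population.

Similarly, the antigen O4 ordinarily indicates cells of the myelin-forming lineage. Rat fat stromal cells given the factor Sox10 display it without fully converting, so O4 counts flatter incomplete reprogramming recipes. Each error shows up only against independent evidence of identity.

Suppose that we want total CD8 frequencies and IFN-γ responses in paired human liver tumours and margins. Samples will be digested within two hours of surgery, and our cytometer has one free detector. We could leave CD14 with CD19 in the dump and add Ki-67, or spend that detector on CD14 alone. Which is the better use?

The first design lets one antigen settle identity in tissue where it may be shared. CD14 stands for monocytes as actin stood for fibroblasts, and CD3 supplies the independent evidence. In fact, liver CD8 T cells can take up CD14, apparently from myeloid cells, and these cells make more cytokine than their neighbours. Since they can be roughly threefold commoner in hepatocellular carcinoma, dumping them could make the tumour's response look falsely weak beside the margin's.

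Choose the second design. After Fc blocking, gate lymphocytes, strict singlets, live CD45-positive, CD19-negative cells, and then CD3 and CD8. Only then examine CD14, against a fluorescence-minus-one control. Check size and T-cell receptor staining to exclude doublets; RNA cannot settle this case, because acquired protein needs no transcript. Reported abundance differs between laboratories, so establish the fraction in your own fresh samples, and report both subsets with their total.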